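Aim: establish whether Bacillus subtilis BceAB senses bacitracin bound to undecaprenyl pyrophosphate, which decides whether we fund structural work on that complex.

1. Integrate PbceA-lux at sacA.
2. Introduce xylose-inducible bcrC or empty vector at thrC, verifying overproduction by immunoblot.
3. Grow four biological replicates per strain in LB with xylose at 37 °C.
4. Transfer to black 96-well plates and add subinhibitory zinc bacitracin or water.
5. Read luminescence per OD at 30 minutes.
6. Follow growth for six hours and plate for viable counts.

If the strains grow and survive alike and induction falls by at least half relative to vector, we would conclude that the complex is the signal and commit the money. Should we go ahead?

Extra BcrC should deplete exposed undecaprenyl pyrophosphate (UPP), leaving less for bacitracin to bind while free drug remains essentially unchanged. Reduced induction would therefore fit sensing of the complex. The question is whether other explanations predict the same fall.

Xylose is present in both strains, so its metabolic effects should largely cancel. Subinhibitory dosing, an early reading and matched growth and survival make differential killing unlikely. Zinc accompanies the drug in both strains and is also an unlikely source of the difference.

Only one strain, however, overproduces a membrane enzyme. That could reduce the amount or responsiveness of BceAB and BceS, or lower light output, without affecting growth, though results on such nonspecific dampening differ between labs. The water wells offer little protection because PbceA is nearly silent without an inducer, so they cannot show whether the strains respond equally well once stimulated. The immunoblot confirms only that BcrC is abundant.

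There is also an ambiguity in the intended effect. Bacitracin blocks UPP recycling, and BcrC promotes it. Overproduction would therefore reduce both the drug-bound complex and the backlog of lipid carrier caused by the drug. A sensor responding to disturbed recycling could show the same halving of induction. Similar viable counts would not exclude this, since lipid pools can shift well before growth suffers.

The experiment should proceed, with funding conditional on two additions. First, challenge both strains with a nonsaturating dose of a BceAB inducer that binds lipid II, such as mersacidin. Preserved induction would show that the sensor and reporter remain competent, whereas a parallel fall would leave the result ambiguous. Second, impede UPP recycling without bacitracin, by depleting BcrC in a uppP deletion, and check that this alone does not induce the reporter but leaves it responsive to the drug. Passing both would make the complex the likely signal and justify structural work. The original result alone carries a considerable risk of funding the wrong target.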